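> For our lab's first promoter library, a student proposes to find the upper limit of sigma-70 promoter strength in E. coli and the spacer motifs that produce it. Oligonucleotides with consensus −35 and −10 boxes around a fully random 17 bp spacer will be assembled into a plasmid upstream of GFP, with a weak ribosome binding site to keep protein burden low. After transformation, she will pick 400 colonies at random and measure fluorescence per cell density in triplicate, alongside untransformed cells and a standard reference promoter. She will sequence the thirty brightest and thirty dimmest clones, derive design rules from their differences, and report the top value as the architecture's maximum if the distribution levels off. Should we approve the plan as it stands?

Let's see what could make that distribution level off besides a true limit on promoter strength. Detector saturation or GFP burden could, but the weak ribosome binding site makes both less likely. Noise could inflate the winner, though triplicates should keep that modest. Four hundred clones is tiny beside roughly seventeen billion spacers, so she will miss rare winners, but she could still find common motifs.

What bothers me more is that picking colonies at random only samples plasmids that cells could tolerate. With two consensus boxes at optimal spacing, many of these promoters should be very strong, and they are active from the moment of transformation. The weak binding site reduces translation, but leaves transcription initiation untouched. There is some experimental evidence, though limited, that very strong transcription can destabilise E. coli plasmids, particularly by reading through into the replication origin. Nothing stated protects against that.

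If it happens here, the strongest promoters will yield no colonies, lower their own copy number or survive as mutants. The distribution would then flatten at what the plasmid tolerates, giving exactly the sign she plans to accept as a maximum. The dimmest thirty might even include excellent spacers beside damaged boxes, while the best motifs never reach the brightest thirty. Neither untransformed cells nor the reference promoter would reveal the missing clones, and sequencing survivors cannot show what went in.

I can't say this loss will occur, but I'm confident the present design could not distinguish it from a real ceiling, so I wouldn't approve it as it stands. I'd have her build the library in a single-copy or very low-copy vector with strong terminators flanking the reporter. She should also deep-sequence the assembled pool before transformation and the pooled colonies afterwards, comparing motif frequencies and box mutations, since individual spacers will rarely recur. Depletion would warn that survival is shaping her rules. If the pools agree, she can trust the rules more, and report her top value as the strongest among 400 sampled.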